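Skimming the Sema6a gene-trap phenotype, I'd have said that the retina's OFF starburst neurons don't need the gene. The insertion stunts their ON counterparts and leaves them alone. But a real deletion shrinks both, so the trap probably lets some working product through.

The phosphatase reading has a similar shape. A mutant that does nothing to test chemicals can still dephosphorylate its partner protein, possibly helped by binding to it. Both tools look convincingly broken by one measure while apparently doing enough by another.

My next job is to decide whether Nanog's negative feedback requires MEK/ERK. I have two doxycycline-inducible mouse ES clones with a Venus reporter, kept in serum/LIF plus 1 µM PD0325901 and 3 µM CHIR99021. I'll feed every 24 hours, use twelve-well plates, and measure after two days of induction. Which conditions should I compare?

If I simply used the current medium as my null, it would be my trap allele or my dead enzyme, and surviving feedback would be my spared neuron. I could write "ERK-independent" about something that residual ERK was driving.

Neither reading could tell me the specific problem, which is that CHIR can let phospho-ERK return from about eight hours after a feed. Nor do I need a better mutant here, since omitting CHIR keeps the signal down for 24 hours.

I'll therefore adapt both clones for two passages to serum/LIF with PD alone, my main test, and to CHIR alone, both and neither. Each gets an uninduced partner and an induction check. Because labs report different outcomes, I'll blot phospho-ERK through both feeding cycles. I expect feedback with both drugs and none with PD alone, and I'll cross-check with the FGF receptor inhibitor SU5402 at 2 µM, without CHIR.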